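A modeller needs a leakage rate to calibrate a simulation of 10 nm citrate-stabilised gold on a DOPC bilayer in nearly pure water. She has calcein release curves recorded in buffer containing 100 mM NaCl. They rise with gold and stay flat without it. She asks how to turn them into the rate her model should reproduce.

Fitting these curves directly would assign any salt-assisted leakage to gold alone. Write the observed rate as background, salt, gold and joint contributions:

k = k0 + kS + kG + kSG.

The blank measures k0 + kS, so subtraction leaves kG + kSG, however flat that blank is. Her model needs kG.

To remove kSG, replace NaCl with sucrose of equal osmolarity, keeping vesicles, dose, buffer and pH fixed. Then kG = k(sucrose with gold) − k(sucrose blank). Expect nearly zero. Exclude protection by sucrose by repeating without either osmolyte, against an osmotic leakage blank.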